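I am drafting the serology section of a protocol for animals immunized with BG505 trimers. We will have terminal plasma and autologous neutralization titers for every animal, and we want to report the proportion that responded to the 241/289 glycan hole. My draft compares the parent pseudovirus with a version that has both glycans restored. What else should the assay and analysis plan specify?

A glycan knock-in can abolish neutralization by antibodies aimed at an adjacent site. In BG505, the 289 knock-in blocks C3/V4 antibodies, and the double knock-in presumably does too, so your draft could overcount hole responders. How often this happens is unknown. Specify the following instead.

1. Assay the parent alongside S241N, P291S and T465N individually.
2. Add single glycan deletions at 339, 363 and 392, and changes at 357–360 and 396. Run hole-specific and broadly neutralizing controls.
3. Express each mutant ID50 as a percentage of the parent ID50. Define loss as below 50%, or lower for noisy replicates.
4. Classify animals by their entire profile, allowing multiple responses.

S241N loss with C3/V4 mutants spared supports the hole, pending a footprint that excludes fusion-peptide antibodies. Loss at 357–360 or 396 means only "C3-region." Narrow that to guinea pig-type C3/V4 if glycans 339/392 matter and S241N does not. Narrow it provisionally to C3/465 if T465N matters and the other knock-ins do not, since T465N is an unproven discriminator. Leave isolated P291S loss unresolved.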